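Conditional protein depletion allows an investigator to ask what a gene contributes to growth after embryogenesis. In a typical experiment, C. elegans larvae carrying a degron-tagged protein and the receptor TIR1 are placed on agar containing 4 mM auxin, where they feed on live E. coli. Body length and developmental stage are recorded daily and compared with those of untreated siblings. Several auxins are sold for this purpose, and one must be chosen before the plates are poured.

Both the chemical form and its solvent are experimental variables. Natural auxin (IAA) inhibits the lawn at 4 mM, so slow growth may reflect underfeeding. Substituting naphthaleneacetic acid (NAA) in ethanol should not be expected to help, because both preparations support poorer lawns than the water-dissolved potassium salt, K-NAA. The evidence is limited and qualitative, and it does not separate ethanol from acid form. Compare identically seeded plates before adding animals, and supply equal amounts of concentrated bacteria if the lawns differ.

A better lawn does not guarantee a clearer phenotype. IAA and K-NAA can give different outcomes, and neither is consistently superior. Pilot both in the growth assay itself, with solvent controls and untagged animals, particularly before accepting a weak or absent effect. Begin at 1 mM and increase the dose only if depletion is inadequate.

Plain agar is the control for K-NAA. For a free acid, match the ethanol at each dose:

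Final ethanol (%) = stock ethanol (%) × final auxin concentration ÷ stock auxin concentration.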